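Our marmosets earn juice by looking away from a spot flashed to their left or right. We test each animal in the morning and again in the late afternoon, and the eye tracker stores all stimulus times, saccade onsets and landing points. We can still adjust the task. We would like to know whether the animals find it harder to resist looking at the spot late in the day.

Plot accuracy against saccade onset minus cue onset, because that interval limits what guides the eye. Too little time yields guesses, roughly 100 ms lets the cue capture gaze, and longer lets the rule win. Average accuracy therefore blends capture, lapses and timing.

It follows that you need short intervals. Make fixation offset the go signal, let it precede the cue unpredictably, and keep fast responses. Compare morning and afternoon curves where they rise through 75%, reading lapses only from each plateau. Findings vary between labs, so locate your marmosets' dip yourself.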